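Dear student,

Genome analysts sometimes need to count how often mobile elements called SVAs have carried neighbouring DNA to a new site. They commonly require the carried piece to reach a minimum length and match one location. Real pieces can be tiny, or shared with sibling insertions, so the count comes out low. Any entry requirement modelled on familiar examples risks deleting a whole class of real ones.

Now to your proposal.

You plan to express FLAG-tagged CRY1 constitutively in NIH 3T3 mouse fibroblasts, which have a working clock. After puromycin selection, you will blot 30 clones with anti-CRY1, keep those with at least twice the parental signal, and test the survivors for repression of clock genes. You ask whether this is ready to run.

Not quite. Your twofold requirement is the minimum length, and a working clone with little protein is the short piece, gone before anyone examines it. In human breast cancer cells, stable CRY1 expression can leave total protein below parental while targets are more strongly repressed, probably because CRY1 suppresses its own gene and its PER protectors. The evidence is thin, and for your fibroblasts it is only a suspicion.

A gentler cutoff won't do, since the change may run backwards. Require no increase in total CRY1 at any stage. Advance every clone with a full-length FLAG band, however faint, and measure Dbp mRNA against empty-vector cells. Keep those that repress it reproducibly, and see whether your rule would have lost any.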